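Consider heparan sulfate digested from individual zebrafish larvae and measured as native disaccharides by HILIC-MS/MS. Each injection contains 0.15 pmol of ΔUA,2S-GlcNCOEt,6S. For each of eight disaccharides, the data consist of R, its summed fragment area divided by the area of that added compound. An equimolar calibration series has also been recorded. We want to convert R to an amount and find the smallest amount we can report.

Let n be the analyte amount and S the internal standard amount. With linear responses, the standard gives area kS. The analyte channel receives an from the analyte and bS from any impurity or interfering ions supplied by the standard, where a, b and k are response constants. Hence:

R = (an + bS)/(kS) = mn + R₀, with m = a/(kS) and R₀ = b/k.

Assuming simple proportionality ignores R₀ and overstates small amounts by about bS/a. Dilution reduces n but leaves this excess untouched.

We expect b to be largest for the standard's nearest analogue, ΔUA,2S-GlcNAc,6S. It can therefore have the highest floor, even though sulfate loss reduces a for the trisulfated species. The algebra cannot supply b, which must be measured for each lot.

Setting n = 0 shows how to do so. Inject replicates of internal standard alone, and take their mean ratio as R₀ and their standard deviation as s. A calibrant well above background then gives the semi-quantitative estimate:

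n = n_cal × (R − R₀)/(R_cal − R₀).

Subtraction leaves the scatter, so detection requires about 3.3s/m and quantification about 10s/m. Verify both with low standards, and keep S as small as precision permits.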